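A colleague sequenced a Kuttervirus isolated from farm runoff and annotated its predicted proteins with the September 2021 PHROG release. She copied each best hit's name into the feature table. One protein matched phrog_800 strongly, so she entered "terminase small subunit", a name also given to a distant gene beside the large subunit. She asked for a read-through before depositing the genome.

Check the extra subunit against known structures and its neighbors before accepting the name. A strong match establishes family membership, but the family itself can be misnamed. In Kuttervirus, phrog_800 matches deoxynucleoside kinase structures and sits among nucleotide metabolism genes, while the usual terminase pair already fills the packaging role. She should search pdb70, looking for probability above 80%, an E-value below 1e-3 and broad coverage. If structure and context agree in her isolate, she should enter "putative deoxynucleoside kinase" and record the old label, release and evidence. The activity remains inferred.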